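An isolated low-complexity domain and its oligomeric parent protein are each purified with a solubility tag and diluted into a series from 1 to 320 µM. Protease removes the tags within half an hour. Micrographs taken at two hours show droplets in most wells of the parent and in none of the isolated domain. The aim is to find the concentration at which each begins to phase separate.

A well shows droplets only if its concentration exceeds the threshold and its waiting time has elapsed. A clear well could fail either condition. For weakly interacting prion-like domains, the wait after cleavage can reach 10 to 12 hours, so clarity at two hours cannot bound the threshold.

To isolate concentration, outlast the wait. Seal samples on adding protease, hold their temperature steady, and score both constructs together after at least 12 hours. Because that duration does not guarantee equilibrium, recheck at 24 hours, continue if the boundary is falling, and call the thresholds apparent.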